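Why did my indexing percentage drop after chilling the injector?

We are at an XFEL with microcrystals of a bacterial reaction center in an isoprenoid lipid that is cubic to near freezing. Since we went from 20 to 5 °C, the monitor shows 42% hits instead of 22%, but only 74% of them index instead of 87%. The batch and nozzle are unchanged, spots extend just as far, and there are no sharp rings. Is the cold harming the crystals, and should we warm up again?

Stay cold for now. Multiply your two percentages, and you will see that you index about 31% of all frames, up from 19%.

The likely cause is a thicker stream. Chilled cubic phase can stiffen, leave the same nozzle wider, and bunch up under the pulses where warm material would snap off. Each shot then meets more crystals, which gives more hits and more overlapping patterns.

For randomly scattered crystals at hit fraction H, the share of hits with just one crystal is −(1 − H)ln(1 − H)/H. Your hit rates give 88% warm and 75% cold, so overlaps alone could explain the drop. Indexing far below those values would point toward damage or false hits.

This explanation has little direct testing behind it, so check it. Average dozens of stream widths from beam-on video at each temperature, look for multiple lattices in the failed frames, and merge equal numbers of warm and cold patterns to compare quality. Try multi-lattice indexing before diluting, since single-crystal yield keeps climbing until about 63% hits.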